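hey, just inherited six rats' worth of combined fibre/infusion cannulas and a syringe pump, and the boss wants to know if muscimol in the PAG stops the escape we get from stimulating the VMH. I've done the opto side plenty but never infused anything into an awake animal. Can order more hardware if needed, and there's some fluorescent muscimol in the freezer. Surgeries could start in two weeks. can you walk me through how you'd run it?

I'd test each rat with saline and muscimol in counterbalanced order, at least 48 hours apart, then check recovery. Your combined implants put light and drug at one site, so order separate fibres and 26 gauge guides, with dummies and 33 gauge injectors projecting 1 mm.

Use your usual VMH preparation and aim the injector at dorsal PAG, roughly AP -6.8, ML 0.6 and DV -5.0 from skull, on the stimulated side. Angle the guide to avoid the sinus and check placement in a cadaver. Habituate the rats to mock infusions while the virus expresses.

Find each rat's escape threshold, then start with 50 ng of ordinary muscimol in 200 nl saline over two minutes. Watch a small bubble in the tubing to confirm flow, leave the injector for another two minutes, and test 15 minutes later at and above threshold. Score escape probability, latency, speed and freezing, which may survive when escape doesn't. Halve the dose if ordinary walking suffers. If escape persists, check placement, then try a higher dose or both sides.

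Infuse the fluorescent muscimol before perfusion to mark the site, remembering that it spreads less. Six rats makes a pilot, so plan on ten to twelve to allow for misses, plus fluorophore controls. Give those controls the same light and both infusions, since a drug may change how an animal reacts to visible flashes. Movement under muscimol only counts as surviving VMH-evoked escape if it rises more in opsin rats than in drugged controls. Save the combined implants for stimulating VMH terminals in PAG under local drug.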